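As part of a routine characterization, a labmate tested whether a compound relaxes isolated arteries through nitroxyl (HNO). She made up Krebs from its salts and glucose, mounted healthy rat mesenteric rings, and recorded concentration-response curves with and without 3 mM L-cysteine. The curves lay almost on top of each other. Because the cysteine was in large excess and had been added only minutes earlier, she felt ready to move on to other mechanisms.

She has not yet shown that her assay can detect HNO. Her recipe lacks a chelator, and in such buffer even the HNO donor Angeli's salt may relax these arteries almost normally despite recently added, millimolar cysteine. She should record the result as inconclusive and note the buffer composition.

The essential repair is to include EDTA throughout, starting at about 26 µM. The evidence for this comes from one donor in one type of artery, so she must confirm it in her own baths. That means running Angeli's salt beside her compound in every experimental group, each with and without a five-minute pretreatment with 3 mM cysteine.

She should compare both pEC50 and maximal relaxation, with confidence intervals, since a fall in either is inhibition. If both agents are inhibited, HNO is supported but unproven, as cysteine can also inhibit other dilators, including sulfide donors. If only Angeli's salt is inhibited, she has evidence against extracellular HNO and can move on. If neither is inhibited, the assay has failed.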